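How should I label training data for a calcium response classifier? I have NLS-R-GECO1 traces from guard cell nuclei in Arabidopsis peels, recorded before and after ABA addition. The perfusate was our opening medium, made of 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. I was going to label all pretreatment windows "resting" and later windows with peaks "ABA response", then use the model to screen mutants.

Collect new training traces first, because both labels are unreliable. That medium contains enough calcium to make nuclei fluctuate without hormone, regardless of its 50 mM KCl. Your resting class may contain active cells, while your response class may contain events caused by the medium. A model trained on them could pass defective mutants as normal. Filtering is unlikely to help, since ABA signals have no tidy rhythm to select for.

Use the complete medium only for opening stomata, which takes three illuminated hours. Then perfuse a version with no added CaCl₂, sampling at ten-second intervals through five resting minutes and 45 minutes of ABA in that same version. Finish with a five-minute pulse of 100 mM CaCl₂ so that failed sensors aren't labeled as nonresponders. Subtract each nucleus's baseline mean from its trace, then divide by that mean.

This fix comes from a single lab, so validate it with vehicle recordings of equal length in each medium, and make sure ABA still works. Quiet vehicle traces without calcium will also make good negative examples.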